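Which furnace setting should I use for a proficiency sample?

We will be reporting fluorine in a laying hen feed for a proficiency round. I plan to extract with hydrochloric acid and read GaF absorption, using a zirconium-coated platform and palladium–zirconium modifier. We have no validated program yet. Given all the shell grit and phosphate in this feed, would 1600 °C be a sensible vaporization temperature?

Use about 1300 °C. The GaF response in feed extracts tops out around 1200 °C, so your hotter setting buys no signal, and it makes both minerals more troublesome. With 0.1 mg/L fluoride in a simple solution, expect 200 mg/L calcium to leave you about 20% low at 1600 °C, though it does practically nothing at 1300 °C. Phosphate pushes results high, and more so with heat.

Bring your extract down toward 0.1 mg/L fluoride, calibrate by adding known fluoride amounts to portions of it, and look for phosphate structure around 211.248 nm.

Is that certain to get you the right value? You can rely on giving up no sensitivity, and on smaller calcium and phosphate errors in simple solutions. You can't count on an interference-free extract. Hydrochloric acid can still depress the response, which the dilution and additions deal with. Any remaining phosphate overlap passes straight through standard addition, which is why you look at the spectrum. For this round, I would go with 1300 °C and standard addition.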